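A cell biologist would naturally assume that identical culture conditions give the fairest comparison of stem-cell-derived and primary lung cells. However, the support cells that primary cultures need make the derived cells lose identity markers. Whenever candidates have different requirements, equal treatment can manufacture part of the difference between them.

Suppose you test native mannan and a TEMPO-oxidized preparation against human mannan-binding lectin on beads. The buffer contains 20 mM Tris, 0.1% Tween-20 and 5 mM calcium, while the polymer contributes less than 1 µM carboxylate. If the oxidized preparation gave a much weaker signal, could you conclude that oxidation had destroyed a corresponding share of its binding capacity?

Two unlike materials again share conditions established for one, which can leave the other performing below its ability.

| Lung cultures | Lectin assay |
|---|---|
| Primary cells | Native mannan |
| Derived cells | Oxidized mannan |
| Shared support cells | Shared calcium level |
| Resemblance underrated | Surviving binding underrated |

Your conclusion would overstate the damage. With this lectin, 5 mM calcium holds back oxidized mannan despite the huge excess over carboxylate, and the mechanism is unresolved. Raising it to 30 mM or more repairs part of the deficit.

The cells need separate conditions, but native mannan's signal is unchanged by extra calcium, so the polymers can be tested together. Titrate both at 5, 30 and 100 mM, and find the concentrations giving equal, unsaturated signals. Only the gap left once their ratio plateaus counts as loss that calcium cannot reverse.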